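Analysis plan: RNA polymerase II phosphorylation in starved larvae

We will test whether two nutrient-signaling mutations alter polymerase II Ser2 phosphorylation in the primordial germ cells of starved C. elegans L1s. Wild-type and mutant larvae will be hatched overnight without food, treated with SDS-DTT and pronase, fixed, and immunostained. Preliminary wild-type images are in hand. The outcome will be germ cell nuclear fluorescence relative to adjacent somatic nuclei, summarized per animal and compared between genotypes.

A quick comparison after one shared digestion time could mistake poor antibody entry for reduced phosphorylation. Practical experience, though not systematic testing, indicates that outwardly normal strains need anywhere from 7 to 30 minutes.

We will therefore view 1–2 µL from every digest every few minutes. When its fragments and free cells first increase, that tube will receive 900 µL L-15 with fetal bovine serum. We will record each duration and check whether it predicts the outcome within a strain. Unstained preparations that remained intact at 30 minutes will be classified as technical failures.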